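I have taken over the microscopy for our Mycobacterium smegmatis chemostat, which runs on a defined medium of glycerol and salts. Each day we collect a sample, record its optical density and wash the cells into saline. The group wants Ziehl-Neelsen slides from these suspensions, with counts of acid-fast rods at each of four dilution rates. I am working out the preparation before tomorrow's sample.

A smear count comes from the cells that were dried onto the glass and then survived every rinse. Heat alone can leave much of a liquid sample loose, and adding albumin is not enough to cure that. Albumin becomes a good adhesive when heating is followed by UV-C, probably because it forms a cross-linked film. OADC broth would supply the protein, but my saline has none.

1. I will add bovine serum albumin to 0.5%. This matches enriched broth, though it is only a starting point for washed cells.
2. I will spread 40 µL thinly across a 1 cm circle and let it air-dry fully.
3. I will keep the slide at 65°C for 2 hours.
4. I will deliver about 2.1 J/cm² of UV-C to the uncovered, upturned smear. The time in seconds is 1,000 times the dose in J/cm², divided by irradiance in mW/cm². That means 10 minutes at 3.5 mW/cm², or 7 minutes in our 5 mW/cm² crosslinker. My fallback is a minimum of 4 hours beneath the germicidal lamp with the cabinet shut.
5. I will stain normally, remembering that cells may still be alive.

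Before collecting real counts, I will test 3, 7 and 14 minutes in triplicate from one suspension, giving every slide a twin under dark paper. A retained circle should look hazy and a lost one clear. Protein makes haze without any cells, however, so the decision rests on coded counts of 100 fields at 1,000×. I will adopt the shortest exposure that keeps many strongly stained rods.

More debris and red background will remain, and I have no false-positive rate to rely on, so I need blanks of uninoculated medium and saline, both with albumin. UV can also diminish acid-fast staining, which a dense sample might hide. Any dilute samples will need their own validation.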